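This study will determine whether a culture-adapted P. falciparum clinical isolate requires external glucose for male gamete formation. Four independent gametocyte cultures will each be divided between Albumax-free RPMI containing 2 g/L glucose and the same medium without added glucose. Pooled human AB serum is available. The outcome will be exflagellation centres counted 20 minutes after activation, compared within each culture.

The usual way to exclude serum glucose is to omit serum, but this makes exflagellation inconsistent even in the glucose arm. All washes and activation media in both arms will therefore retain 0.1% serum. Its contribution, 0.001 × 5 mM = 5 µM glucose, is about one twentieth of the half-maximal requirement, whereas 10% serum would saturate the response. Counts will be divided by a same-culture reference containing glucose and 10% serum. Because 0.1% is unvalidated for this isolate, we will infer dependence only if the glucose arm consistently matches that reference and the other shows no centres.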